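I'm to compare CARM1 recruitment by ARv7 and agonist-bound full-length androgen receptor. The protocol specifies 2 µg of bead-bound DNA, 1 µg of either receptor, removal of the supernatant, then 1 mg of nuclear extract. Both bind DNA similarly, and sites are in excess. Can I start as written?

One dose has been picked as though more could never hurt. But treatments can overshoot, with losses overtaking gains. I remember that detergent, meant to release nuclei from frozen shrimp tissue, can ruin them, probably because thawing has already exposed them.

Here the overdone treatment would be receptor loading. ARv7 may be past its peak at 1 µg, and I'd wrongly record it as the poorer recruiter. Perhaps detached receptor ties up coactivator, but that's untested.

I need a pilot, since more factor can recover less coactivator despite excess sites and a discarded supernatant. I'll take each isoform through the entire protocol at 0.06 to 4 µg, in twofold steps, beside receptor-free beads. For each, I'll keep the lowest input that nearly maximizes another established coactivator's signal, accepting a several-fold difference between them.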